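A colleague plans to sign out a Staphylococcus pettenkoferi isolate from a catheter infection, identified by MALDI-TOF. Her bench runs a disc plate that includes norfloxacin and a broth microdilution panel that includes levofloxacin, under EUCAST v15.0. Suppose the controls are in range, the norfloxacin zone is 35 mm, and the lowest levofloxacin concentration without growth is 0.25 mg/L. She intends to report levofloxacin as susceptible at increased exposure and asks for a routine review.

Most people would compare the panel reading with the breakpoint and sign the report, and that is correct here.

The time to object is when a levofloxacin report for S. pettenkoferi rests on the norfloxacin disc alone. Resistant isolates of this species can pass the 17 mm screen, with zones in the low to mid 20s. One possible reason is that its zones are normally so wide that a substantial loss of diameter still leaves a pass. Another is that norfloxacin is poor at revealing certain kinds of resistance.

Her panel, however, exposes the isolate to levofloxacin itself. The lowest concentration without growth is the minimum inhibitory concentration (MIC), so she is inferring nothing from another drug. Neither explanation has any bearing on that reading.

The review follows the ordinary steps.

1. Match the organism to the breakpoint table. MALDI-TOF gives S. pettenkoferi, so the staphylococcal levofloxacin breakpoints apply.
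2. Look at the controls already run with the test. They are in range, so the panel can be read.
3. Take the MIC from the levofloxacin wells. Growth stops at 0.25 mg/L.
4. Assign the category. Values above 1 mg/L are resistant, while those above 0.001 up to 1 mg/L are susceptible at increased exposure. Her value lies in the second interval.
5. Enter the 35 mm zone in the bench record as usual. It is typical of the species and agrees with the panel, although the MIC is what supports the report.

Her routine work already contains everything this result needs, and there is no disagreement to resolve. Approve it as drafted and release levofloxacin as susceptible at increased exposure, with an MIC of 0.25 mg/L.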